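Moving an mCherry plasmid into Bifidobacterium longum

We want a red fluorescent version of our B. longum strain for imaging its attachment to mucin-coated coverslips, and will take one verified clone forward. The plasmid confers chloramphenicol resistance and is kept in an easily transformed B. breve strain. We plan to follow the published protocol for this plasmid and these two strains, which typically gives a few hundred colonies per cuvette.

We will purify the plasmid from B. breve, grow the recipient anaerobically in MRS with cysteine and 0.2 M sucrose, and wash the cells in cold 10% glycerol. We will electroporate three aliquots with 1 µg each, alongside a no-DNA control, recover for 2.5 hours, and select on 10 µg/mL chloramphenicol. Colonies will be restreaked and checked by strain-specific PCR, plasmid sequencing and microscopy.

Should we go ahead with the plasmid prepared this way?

The main concern when moving DNA between bifidobacteria is restriction. A plasmid purified from B. breve carries that strain's methylation pattern, and B. longum may cut it at sites left unprotected. With an untested pairing, that could leave you with empty plates and justify changing the donor or methylating the DNA beforehand.

Here, though, the protocol was established for this plasmid and these same two strains, and it typically gives a few hundred colonies per cuvette. Whatever restriction occurs is already reflected in that yield. The same result shows that the plasmid can replicate in your recipient and that its resistance marker works there. Efficiency would matter if you were building a library or relying on rare integration events, but you need one clone. Even at a tenth of the usual yield, three cuvettes should give you dozens of candidates.

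The next question is whether those colonies could mislead you. Spontaneous resistance or weak selection should show up on the no-DNA plate. Carryover of live B. breve is very unlikely after plasmid purification, and restreaking followed by strain-specific PCR would catch a donor contaminant anyway. A deletion or rearrangement acquired during transfer would appear in the plasmid sequence. Your checks therefore cover the plausible ways of picking the wrong clone.

The reporter does need oxygen to form its chromophore, so cells taken straight from anaerobic culture may look dim until they have spent some time in air. That is a property of mCherry whichever host supplies the DNA, and your microscopy check will show whether the cells are bright enough as you handle them. It gives you no reason to prepare the plasmid differently.

So yes, go ahead with the plasmid purified from B. breve and follow the protocol as written. I think it is very likely to give you the verified clone you need.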